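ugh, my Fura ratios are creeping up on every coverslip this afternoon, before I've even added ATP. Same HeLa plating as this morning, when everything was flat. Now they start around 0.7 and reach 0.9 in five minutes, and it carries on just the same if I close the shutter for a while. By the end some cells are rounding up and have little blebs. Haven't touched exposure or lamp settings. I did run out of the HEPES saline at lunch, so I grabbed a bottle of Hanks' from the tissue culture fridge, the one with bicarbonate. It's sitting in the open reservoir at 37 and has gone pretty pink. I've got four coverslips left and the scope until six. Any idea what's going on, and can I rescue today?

It's almost certainly the Hanks', and you can probably rescue today. Bicarbonate buffer loses CO2 in a warm, open reservoir, and that pink suggests a pH near 8 or above. Alkaline stress can raise resting calcium and cause blebbing, and the rise continuing with the shutter closed argues against light damage.

1. Keep the remaining four coverslips out of that bottle. If they aren't loaded yet, leave them in the incubator until you have new buffer.

2. Borrow or make HEPES saline, which takes about 20 minutes. Use your usual recipe or, in mM, 140 NaCl, 5 KCl, 2 CaCl2, 1 MgCl2, 10 glucose and 10 HEPES, adjusted to pH 7.4 with NaOH at 37 °C.

3. If that isn't possible, add 20 mM HEPES to fresh Hanks' (10 mL of 1 M stock per 500 mL), adjust to 7.4, cover it and recheck before each run. Read the label, because tissue culture Hanks' often lacks calcium and magnesium, which also makes cells round up. If so, add about 1.3 mM CaCl2 and 1 mM MgCl2. Don't bubble it with 5% CO2, as Hanks' has too little bicarbonate and will turn acidic.

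4. Empty the reservoir, flush the lines and chamber, and remake any ATP or dye solutions prepared in the old Hanks'.

5. Give one coverslip 10 to 15 minutes in the new buffer, then record five minutes of baseline. If it's flat and near this morning's value, add ATP and carry on with the other three.

If it still creeps, check the actual bath temperature and look for evaporation, then try a freshly loaded coverslip at room temperature, which also slows dye leakage and compartmentalisation. Treat that one as a diagnostic, since it won't be comparable with this morning's runs.

Exclude the afternoon's recordings so far, and don't reuse the blebbed coverslips. If time gets tight, two good runs are worth more than four rushed ones.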